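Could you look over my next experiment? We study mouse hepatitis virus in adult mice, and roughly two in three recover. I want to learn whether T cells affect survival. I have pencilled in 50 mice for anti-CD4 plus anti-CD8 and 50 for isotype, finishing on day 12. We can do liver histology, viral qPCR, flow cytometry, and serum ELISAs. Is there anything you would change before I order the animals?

The biggest change is to add the single depletions now. T cells control virus, but they also damage tissue and hold each other in check. Mice without both subsets can consequently survive better than mice without one, and your design could wrongly suggest that T cells are irrelevant.

1. Randomize to four concurrent arms of 25: isotype, anti-CD4, anti-CD8, and both.

2. Decide what loss you must detect in a single-depletion arm. These numbers give roughly 80% power if survival drops to 20%. For a drop to 40%, order 70–80 per arm.

3. Add a few animals to confirm depletion in liver and preserved numbers of the untargeted subset.

4. Extend follow-up to about three weeks, continuing the antibodies and weighing daily. Finish with liver qPCR, since clearance can suffer even when early loads look alike. Those samples represent survivors only.

5. Run log-rank tests of each depletion against isotype at 0.05/3, plus corrected tests of the combination against each single antibody.

6. From the surviving proportions, calculate the interaction as S(both) − S(anti-CD4) − S(anti-CD8) + S(isotype). For its approximate standard error, add S(1−S)/n over the four arms and take the square root.

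7. Pursue any survival change, whichever its direction. If only weight regain or clearance changes, investigate disease resolution. Abandon the question only when all three confidence intervals exclude effects worth studying.

8. If a single depletion is worse than the combination, repeat it with histology and viral load. More injury without more virus points toward immune damage. Measure early IgG and serum interferon gamma before naming a mechanism, because CD4 depletion can lower both.

The reversal is known from one immunodeficient model, and elsewhere double depletion can be the most harmful treatment. Read survival, weight recovery, and late virus across your four arms to see which pattern applies.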